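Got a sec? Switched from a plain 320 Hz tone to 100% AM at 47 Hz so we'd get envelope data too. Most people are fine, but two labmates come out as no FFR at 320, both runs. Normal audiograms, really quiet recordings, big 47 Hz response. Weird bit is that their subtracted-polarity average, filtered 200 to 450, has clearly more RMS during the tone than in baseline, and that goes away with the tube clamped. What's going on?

My bet is that they do have an FFR, but mostly at the sidebands, 273 and 367 Hz (320 ± 47), which can happen with normal hearing. Both survive polarity subtraction and fall inside your filter, so they raise the RMS while a test at 320 misses them. The clamp result argues against electrical pickup.

Plot the spectrum of the subtracted average, ideally using 200 ms or more of steady response:

1. Peaks at 273 or 367 confirm it. One possible reason is that FFR generators sum with different delays and can cancel at the scalp at frequencies that vary between people. AM also lowers the carrier by 1.8 dB at matched RMS, or 6 dB at matched peak. Test all three frequencies in everyone and count a response at any of them, using p < 0.05/3 to correct for multiple comparisons.
2. Peaks at multiples of 47, such as 282, 329 and 376, suggest envelope harmonics surviving subtraction. Equalise the sweep counts and check that the two stimuli are exact inverses.
3. A peak at 320 points to the detector. Check that its noise bins exclude the sidebands and those harmonics, especially 329.

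If it's still unclear, run both people with plain tones at 273, 320 and 367. A dip at 320 that changes when you move the reference from mastoid to nape supports cancellation. The nape also picks up less cochlear microphonic, which clamping can't distinguish from a neural response.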